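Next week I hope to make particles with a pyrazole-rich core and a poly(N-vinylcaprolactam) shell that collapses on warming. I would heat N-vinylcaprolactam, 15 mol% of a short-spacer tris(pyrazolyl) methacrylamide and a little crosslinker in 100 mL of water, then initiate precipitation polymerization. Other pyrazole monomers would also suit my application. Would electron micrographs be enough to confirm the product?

They would not. This chemistry enriches the methacrylamide, and your loading can yield uniform comonomer-only spheres that never collapse.

Take proton NMR of dialyzed, dried particles (m grams) in deuterochloroform containing b moles of benzyl benzoate. Missing poly(N-vinylcaprolactam) signals mean there is no shell. Using clean peaks, calculate comonomer moles as n = b × (comonomer area per proton)/(benzoate area per proton). With comonomer molar mass M and crosslinker ignored, its share is n/[n + (m − nM)/139.2].

If that exceeds 0.15, remake them with BPMA-L, a long-spacer pyrazole methacrylate incorporated as fed at 5–15 mol%.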